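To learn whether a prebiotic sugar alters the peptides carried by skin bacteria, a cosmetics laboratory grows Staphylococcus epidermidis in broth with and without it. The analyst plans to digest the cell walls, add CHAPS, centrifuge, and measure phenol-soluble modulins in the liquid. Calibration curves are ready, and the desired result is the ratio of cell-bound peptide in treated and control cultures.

Cells carry an amount T, and preparation loses a fraction f, so the lysate yields T(1 − f). The measured ratio is therefore the true ratio multiplied by (1 − f_treated)/(1 − f_control). Neither yield is a total, and the losses need not cancel.

In S. aureus, lysates yield even less than surface washes, perhaps because released proteins or lipids bind peptide. Therefore, wash intact cells with 2% CHAPS and compare extractable surface amounts. This is unverified for S. epidermidis, so first compare lysed and intact halves of a pellet from each condition.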